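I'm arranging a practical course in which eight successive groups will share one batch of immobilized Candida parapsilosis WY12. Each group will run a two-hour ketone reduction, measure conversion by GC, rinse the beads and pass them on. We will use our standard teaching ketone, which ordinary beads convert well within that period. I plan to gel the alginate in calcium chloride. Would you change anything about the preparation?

Your calcium bath is the right one. It costs conversion when WY12 is given a sluggish piperazine ketone, where fresh zinc-gelled beads get some 10–30 percentage points further over 24 hours. Your teaching ketone is already converted well in two hours, and on easy substrates the two gels reach practically the same plateau.

What matters for your class is how much activity reaches the last group. By about the sixth short cycle, expect calcium beads to retain around two-fifths of their starting activity, while zinc beads would be down to around a tenth.

Make one batch by your normal recipe, keeping the bead size even, and wash it before the first session. Have every group use the same ketone concentration, buffer volume, temperature and reaction time. Between sessions, drain and rinse the beads and supply fresh reaction mixture. Ask students to record their cycle number beside their conversion, so that later groups can account for the ageing catalyst. Go ahead with calcium chloride as planned.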